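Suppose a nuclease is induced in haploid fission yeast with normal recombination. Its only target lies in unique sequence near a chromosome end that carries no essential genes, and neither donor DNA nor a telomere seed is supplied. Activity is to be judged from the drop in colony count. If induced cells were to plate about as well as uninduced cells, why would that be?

The enzyme may be cutting well. Beside gal1, about 50 kb from an end, nearly every cell survives efficient cutting. Survivors lose about 20 kb inward and join a repeat there to another copy, which is probably what saves them. Other ends may heal too, so do not discard the enzyme on colony counts. Move the target to the lys1 5′ UTR, where cutting greatly reduces survival. If the target must stay, induce without selection and score loss of a marker immediately distal to the cut, calibrated against a Southern blot.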